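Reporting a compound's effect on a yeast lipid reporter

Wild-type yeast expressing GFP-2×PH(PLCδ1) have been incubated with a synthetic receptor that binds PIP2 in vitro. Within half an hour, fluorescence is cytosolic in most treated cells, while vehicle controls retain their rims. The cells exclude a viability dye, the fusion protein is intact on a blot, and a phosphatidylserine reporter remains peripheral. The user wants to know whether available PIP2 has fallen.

Rejecting this result because it came from wild-type cells would discard a valid positive. Normal PIP2 levels cause trouble when a binder leaves the reporter on the membrane, probably because it cannot compete. That negative result needs retesting after PIP2 has been partly lowered with an enzyme. Here the reporter has already moved, as may happen with a strong or readily permeant binder, so extra strain construction is unnecessary.

Quantify the experiment in the usual way. Code the images, count more than 100 cells per condition in at least three independent experiments, and subtract the percentage with labeled membranes after treatment from the vehicle percentage. Give the mean difference and its uncertainty across experiments. Record any membrane spots separately.

The existing controls argue against cell death, reporter cleavage and wholesale membrane disruption. Report that the compound reduces the plasma membrane PIP2 available to the probe. To say whether the lipid has been masked or lost, measure total PIP2 as well, because either change releases the reporter.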